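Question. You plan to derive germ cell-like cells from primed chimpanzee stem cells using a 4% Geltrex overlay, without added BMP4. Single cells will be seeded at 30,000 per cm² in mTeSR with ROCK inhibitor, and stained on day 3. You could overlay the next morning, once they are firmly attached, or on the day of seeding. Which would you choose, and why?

Model answer. The options differ in how long unspecialised cells wait before meeting the environment that steers them. Cells can change while they wait, so the same treatment given later may produce different tissue.

Here the steering comes from the overlay. Waiting until morning could lose the germ cell lineage and wrongly suggest that chimpanzee cells need added cytokines. That is a suspicion drawn from human cells, where, for unknown reasons, an overlay at about 2 hours gives germ cell-like and amnion-like cells, while one at 24 hours gives epiblast-like or amniotic cysts without germ cell-like cells.

I would therefore overlay at 2 hours, including 10 µM Y-27632, withdraw this inhibitor 24 hours after seeding, and renew the overlay daily. As the species differs, I would also overlay wells at 12 and 24 hours, and choose by day 3 counts of cells positive for TFAP2C, SOX17 and NANOG.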